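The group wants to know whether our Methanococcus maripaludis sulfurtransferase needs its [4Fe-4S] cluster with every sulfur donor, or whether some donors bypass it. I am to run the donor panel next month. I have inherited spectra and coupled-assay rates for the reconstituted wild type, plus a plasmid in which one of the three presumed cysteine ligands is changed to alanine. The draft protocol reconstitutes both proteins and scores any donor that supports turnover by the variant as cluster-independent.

Every call in this panel depends on the variant having no cluster, and nobody has checked that. A site missing one of three cysteines can refill during reconstitution, giving nearly normal absorbance and roughly two-thirds of normal activity. I could end up reporting a bypass for every donor that works at all. The control has to be validated first.

I'll build the remaining singles, the three pairwise doubles and the triple. Straight after purification, with equal time in air, I'll record spectra and calculate (A410/A280 of variant)/(A410/A280 of wild type). Then I'll give all the proteins the same reconstitution, desalt them, and repeat the spectra at equal concentration. If the inherited variant starts low and recovers, it is useless as a cluster-free control.

Next I'll measure activity with our standard donor, using equal protein and a common axis, and replicating enough to see a 30% drop. Extra variant goes in only if the pilot signal is faint. Enzyme and time titrations will keep the coupled readout linear. If the model shows a spare cysteine near the site, I'll remove it alone and with the adjacent ligand, since a steep further loss would point to substitution.

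I'm looking for activity that declines as one, two and three cysteines go. The triple becomes my control only if it stays folded and shows no convincing cluster after reconstitution. Its spectrum will estimate nonspecific absorbance, and iron and sulfide analysis and EPR will test what it and the wild type actually contain.

Only then will I run each donor against wild type, triple and a no-enzyme blank. Turnover by the triple above that blank would make a donor worth following up as a bypass, at least in vitro.

Few proteins are known to tolerate ligand loss this way, and our single variant may really be inactive. These checks will tell me before I commit the panel.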